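Fermentor screens are meant to identify the best production strain. Yet with oxygen limited and ammonia controlling pH, a Corynebacterium mutant that cannot make lactate grows poorly and risks rejection. Urea restores its growth, possibly by supplying nitrogen or carbon dioxide.

Flask trials of foods for starting water-filter biofilms can also mislead. Sucrose loses to broth in closed flasks of groundwater because minerals run out, but wins in flowing columns, probably because the water keeps delivering them. Both tests supply sugar and undersell a good candidate.

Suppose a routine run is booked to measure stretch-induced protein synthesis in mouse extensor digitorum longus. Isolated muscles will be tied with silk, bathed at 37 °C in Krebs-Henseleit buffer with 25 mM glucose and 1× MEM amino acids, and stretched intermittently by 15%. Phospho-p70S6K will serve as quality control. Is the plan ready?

This plan also demands production from a pared-down recipe, where the scarcest ingredient can set the ceiling regardless of fuel. The muscle corresponds to the undersold candidate, and its response would read too low. Unlike flowing groundwater, fresh buffer cannot be counted on to help, since it may lack the ingredient altogether.

The plan needs changing. In this buffer, stretch can activate mTOR without detectably increasing synthesis, so the quality control would pass regardless. The cause is probably nutritional, but the ingredient is unknown.

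1. Substitute high-glucose DMEM, gassed with 95% O₂/5% CO₂ and changed every 30 minutes.
2. Preincubate for 30 minutes, then stretch for 90.
3. Label for the final 30 with 2.7 mM phenylalanine and 10 µCi/mL ³H-phenylalanine.
4. Approve the run once a pilot shows increased incorporation.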